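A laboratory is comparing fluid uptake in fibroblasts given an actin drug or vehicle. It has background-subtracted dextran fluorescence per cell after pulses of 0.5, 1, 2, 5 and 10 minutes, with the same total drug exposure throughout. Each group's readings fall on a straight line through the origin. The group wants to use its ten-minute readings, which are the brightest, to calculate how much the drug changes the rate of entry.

Both curves are straight from thirty seconds to ten minutes, and that settles which calculation applies.

Let fluid enter at rate J and leave with rate constant k. The signal then obeys dF/dt = J − kF, and starting from zero gives F(t) = (J/k)(1 − exp(−kt)). For small kt, this is approximately Jt(1 − kt/2), so the signal stays within about 10% of true entry while t < 0.2/k.

When cells expel fluid within minutes, the curve bends early. A drug that lowers both J and k can then leave a late reading unchanged, and one needs a pulse of about a minute plus a separate efflux assay.

In these fibroblasts, F/t is the same at the earliest and latest times in each group. The correction kt/2 is therefore negligible over this range, leaving F = Jt. Dividing one group by the other cancels t, so J(drug)/J(vehicle) = F(drug)/F(vehicle).

The laboratory should use its ten-minute readings as planned, calculating that ratio for each independent experiment and reporting the mean and its uncertainty.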